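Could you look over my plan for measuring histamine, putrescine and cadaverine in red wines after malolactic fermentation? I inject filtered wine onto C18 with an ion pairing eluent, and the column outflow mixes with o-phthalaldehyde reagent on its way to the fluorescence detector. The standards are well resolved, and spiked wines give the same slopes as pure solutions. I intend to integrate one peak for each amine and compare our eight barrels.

Your plan is sound. Histamine needs different integration when it is labelled with 1-pyrenesulfonyl chloride before separation. That reaction can produce three doubly labelled forms that travel separately through the column, so they have to be located with a histamine standard and added together. In your system, histamine passes through the column unlabelled and meets a different reagent afterwards. The separation is over before any derivative forms, so one peak represents it.

Run a blank and a calibration series covering the range you expect in the wines. Identify each amine by its standard's retention time, integrate that peak, and fit area against concentration. For each wine, subtract the calibration intercept from the area, divide by the slope and apply any dilution factor. Your matching slopes support using external standards.

Analyse each barrel in duplicate, dilute anything above the top standard, and place check standards through the sequence to follow any drift as the reagent ages. You can then compare the barrels directly in mg/L.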